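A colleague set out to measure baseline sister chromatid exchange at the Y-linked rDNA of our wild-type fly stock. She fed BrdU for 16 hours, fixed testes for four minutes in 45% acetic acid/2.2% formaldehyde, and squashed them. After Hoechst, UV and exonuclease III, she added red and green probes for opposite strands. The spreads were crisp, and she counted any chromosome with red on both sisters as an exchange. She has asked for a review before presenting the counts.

These counts cannot yet be read as exchanges. Her scoring assumes that DNA became single-stranded only where a BrdU-containing strand was removed. However, four minutes in 45% acetic acid can be enough to give hybridization with no BrdU at all, most likely because acid damage gives the enzyme entry points on both strands. Red on both sisters could therefore come from fixation, and stray signal could also hide true exchanges. Crisp morphology does not show that the DNA is intact.

She should prepare new testes in 13% acetic acid/4% formaldehyde, keeping the time at 4–5 minutes. To make it, she adds 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid to 620 µL of water.

The repeat needs unlabeled brothers processed identically, including irradiation and digestion. Their slides should be virtually blank. Otherwise, she should lower the acid further, as far as readable spreads allow.

She should not rescue the old counts with a correction factor. This problem is known from practical experience, and its magnitude has not been established.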